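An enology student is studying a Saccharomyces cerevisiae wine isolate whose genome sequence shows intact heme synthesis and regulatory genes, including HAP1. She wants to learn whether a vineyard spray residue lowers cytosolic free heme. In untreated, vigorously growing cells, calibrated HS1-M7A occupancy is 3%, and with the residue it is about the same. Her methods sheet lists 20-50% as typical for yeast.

**Is the isolate heme-deficient?**
The reading does not show that. The listed range reflects defective HAP1 in S288C derivatives. Functional Hap1 normally keeps free heme much lower.

**Does the residue leave heme unchanged?**
She cannot tell, because a nearly empty sensor cannot fall appreciably.

**What should she do?**
She should try higher-affinity HS1, which is roughly 70% occupied in Hap1-functional W303. That figure is tentative and may not transfer, so she should calibrate both sensors in her untreated isolate and keep the one whose downward range most clearly exceeds replicate noise.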